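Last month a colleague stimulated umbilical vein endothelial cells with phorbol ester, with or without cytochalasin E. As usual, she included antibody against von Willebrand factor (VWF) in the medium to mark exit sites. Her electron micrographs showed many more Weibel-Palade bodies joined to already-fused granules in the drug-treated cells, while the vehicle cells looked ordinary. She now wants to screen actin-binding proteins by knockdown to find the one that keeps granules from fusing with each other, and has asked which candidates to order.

Repeat the experiment with and without antibody during stimulation before ordering anything. Cytochalasin alone can leave fused granules open for minutes without increasing cumulative fusion. The large rise appears when antibody is also present, probably because trapped VWF stalls clathrin-mediated retrieval and leaves fusion machinery on the granule membrane. Her vehicle cells gave no warning because antibody alone does little. A screen run this way could pick out proteins that help expel cargo and miscast them as selectors of fusion partners.

She needs four groups: vehicle and drug, each with and without antibody. After fixation, she should label external VWF with antibody and 10 nm gold, without permeabilising. In serial sections, she should score the fraction of fused granules whose membranes clearly touch another granule, remembering that contact is only a proxy for fusion.

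Drug minus vehicle without antibody gives the drug's own effect. Subtracting that from the same difference with antibody gives the interaction. If only the interaction remains, the screen has lost its premise. If an effect survives, she should screen without antibody and check hits for impaired release or retrieval.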